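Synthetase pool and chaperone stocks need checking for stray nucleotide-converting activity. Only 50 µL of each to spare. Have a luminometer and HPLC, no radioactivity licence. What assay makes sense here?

I'd use a luciferase ATP assay, then confirm positives by HPLC. The likeliest contaminants are nucleoside diphosphate kinase (NDK) and adenylate kinase, and about 10 µL of each stock should cover both.

Dilute each stock to its working concentration in 50 mM HEPES pH 7.5, 100 mM potassium acetate and 10 mM magnesium acetate. Set up duplicate 20 µL reactions:

1. For adenylate kinase, add 100 µM ADP alone. ATP production should be suppressed by 50 µM of the inhibitor Ap5A.
2. For NDK, add 100 µM ADP, 500 µM GTP and Ap5A. Look for ATP above the same reaction without GTP.
3. For ATPases, add 10 µM ATP and follow its loss. DnaK and GroEL hydrolyse ATP themselves, so expect some.

Incubate at 37 °C and read 2 µL samples at 0, 15, 60 and 120 minutes against ATP standards. Include storage buffer blanks and a trace of commercial NDK spiked into each stock to show you could detect it. Buy ultrapure ADP, since contaminating ATP usually sets the background.

To confirm, or if ATPase activity masks the signal, incubate with 1 mM ATP and 0.5 mM CDP or UDP for your usual reaction time. Remove protein with a 10 kDa filter and look for CTP or UTP by anion exchange or ion-pair HPLC.

If your chaperones include trigger factor purified from E. coli, test it separately, since it can retain NDK activity even after stringent repurification. Translation doesn't require it, so try leaving out a positive batch before spending material on cleaning it.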